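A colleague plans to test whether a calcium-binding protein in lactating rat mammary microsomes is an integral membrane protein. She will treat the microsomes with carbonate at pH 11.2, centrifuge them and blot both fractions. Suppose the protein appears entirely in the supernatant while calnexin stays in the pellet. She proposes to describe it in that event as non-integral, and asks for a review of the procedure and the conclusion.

Carbonate leaves a little luminal β-casein with the membranes of casein-filled rat mammary organelles, and that residue can even float with them. This matters when a protein stays behind and its retention is offered as evidence of binding. Such a claim calls for extraction in a pH 7.4 saponin buffer with EDTA, NaCl, DTT and Tween 20, and for proof that luminal cargo has gone.

Her conclusion, however, concerns a protein that is entirely released. Incomplete emptying adds soluble protein to the pellet. It cannot move an integral protein into the supernatant, and there is no retained signal here to explain. The ordinary procedure is sufficient.

1. Divide the microsomes into equal portions, keeping them at 4°C with protease inhibitors. Reserve one as the unextracted input.
2. Suspend another in 100 mM sodium carbonate at pH 11.2 and leave it on ice for 30 minutes. Treat a third with isotonic neutral buffer to show that the protein sediments with intact microsomes.
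3. Centrifuge both treated portions at 110,000 g for 1 hour, and collect the supernatants without disturbing the pellets.
4. Wash the pellets, centrifuge again and dissolve them in gel sample buffer. Concentrate the supernatants by acid precipitation if necessary.
5. Load equivalent proportions of input, supernatant and pellet, and blot for the calcium-binding protein and calnexin.
6. Check that the supernatant accounts for the input signal, so that an empty pellet lane reflects release and not degradation. Calnexin in the pellet shows that the membranes were recovered with their integral proteins.

Release does not distinguish a free luminal protein from a peripheral one, because carbonate removes both, but her wording claims neither. She should go ahead with carbonate and, given that pattern, report the protein as non-integral.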